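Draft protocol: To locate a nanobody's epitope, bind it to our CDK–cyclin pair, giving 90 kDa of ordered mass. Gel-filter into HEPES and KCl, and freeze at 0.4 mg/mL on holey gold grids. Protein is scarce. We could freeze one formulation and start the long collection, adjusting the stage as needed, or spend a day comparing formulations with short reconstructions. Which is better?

Comments: The first route assumes that the microscope can compensate for however the particles settle. Yet particles can overwhelmingly adopt one orientation, probably by clinging to the air–water interface. Tilting thickens the effective ice, and one view tilted by 30° covers only half of Fourier space.

Small CDK–cyclin complexes are vulnerable, and the nanobody may or may not help. Smearing could leave its contact residues unidentifiable. Take the second route, testing a peptide that, on limited evidence, can enable maps near 2.3 Å without concentrating the protein.

1. Keep the complex at 0.4 mg/mL and split it on ice.
2. Add 200 µM of the 21-residue, lysine-rich cryo-EM additive peptide to one half.
3. Freeze both, and screen at least 500 movies with live 3D refinement.
4. Compare angular coverage and directional resolution, and collect only from broadly sampled, unstreaked grids.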